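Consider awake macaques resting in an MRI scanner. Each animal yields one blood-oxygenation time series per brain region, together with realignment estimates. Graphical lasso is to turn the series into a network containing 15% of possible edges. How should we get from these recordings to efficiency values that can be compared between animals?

The usual approach trusts partial correlation to discount shared fluctuations, yet in young humans, 90-region graphical lasso metrics still track motion at around 5–25% density. Appending the global signal doesn't help there, but removing it beforehand does.

Write each centered series as xᵢ = βᵢg + eᵢ, where g is the mean across regions. Least squares gives βᵢ = cov(xᵢ, g)/var(g), so eᵢ = xᵢ − βᵢg is uncorrelated with g.

Macaques need their own check. Fit both x and e, and correlate efficiency with mean framewise displacement. Since weaker dependence needn't mean greater accuracy, report both, preferring e if it reduces a motion correlation.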